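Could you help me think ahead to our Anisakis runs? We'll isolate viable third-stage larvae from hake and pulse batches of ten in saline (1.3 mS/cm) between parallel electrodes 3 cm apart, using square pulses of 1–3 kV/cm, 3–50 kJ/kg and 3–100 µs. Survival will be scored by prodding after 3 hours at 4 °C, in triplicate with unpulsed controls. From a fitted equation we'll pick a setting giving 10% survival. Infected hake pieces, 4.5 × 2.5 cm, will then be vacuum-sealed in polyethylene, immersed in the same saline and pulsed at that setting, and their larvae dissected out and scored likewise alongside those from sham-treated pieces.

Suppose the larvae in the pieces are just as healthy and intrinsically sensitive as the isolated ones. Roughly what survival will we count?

Let's draw the path the current takes. In the first experiment we have electrode, saline, larva, saline, electrode, and it conducts all the way. In the second, we have to get from the saline through polyethylene and then muscle before we reach a larva.

We might first worry about the muscle. Its conductivity differs from that of the saline and depends on fibre direction, so an embedded larva could feel a different field from a free one. With bare fish, that could move survival appreciably away from 10%. But it only matters if the field gets into the fish.

So we look at the bag. Polyethylene is an excellent insulator, and a sealed layer behaves as a small capacitor that passes current only until it has charged. If we take two walls of roughly 50 µm each, we get about 20 pF per square centimetre. Our 3 cm of saline contributes about 2,300 ohms for a square centimetre of cross-section. Multiplying gives a rough charging time of 50 nanoseconds, against pulses of 3–100 µs. The fish therefore sees only a brief blip at each pulse edge and essentially no field in between, while the current goes around the bag. The generator may still report a respectable energy, but it is going into the saline.

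Could that warm the fish enough to kill anything? Even 50 kJ/kg raises saline by only about 12 °C, which is harmless to these larvae from a chilled or room-temperature start.

We should expect to count close to 100% survival, about the same as in the sham pieces, because the bag shields the larvae. To test the chosen setting, we need to pulse the pieces unwrapped, in direct contact with the saline, and vacuum-seal them afterwards. That run will show how much difference the muscle makes.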